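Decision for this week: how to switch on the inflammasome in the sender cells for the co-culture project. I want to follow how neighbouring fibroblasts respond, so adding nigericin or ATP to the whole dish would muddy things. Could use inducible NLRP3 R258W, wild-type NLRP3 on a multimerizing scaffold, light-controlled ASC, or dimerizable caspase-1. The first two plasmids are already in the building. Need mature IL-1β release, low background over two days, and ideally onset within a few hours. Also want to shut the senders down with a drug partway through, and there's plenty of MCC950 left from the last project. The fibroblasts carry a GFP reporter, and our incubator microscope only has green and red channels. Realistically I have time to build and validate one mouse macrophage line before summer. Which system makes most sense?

I'd use dox-inducible NLRP3 R258W. You have the plasmid, it should fire within roughly four to eight hours, and MCC950 inhibits it. The scaffold could cost you that off switch: clustering that activates wild-type NLRP3 without a trigger can make it resist MCC950, probably by loosening the closed conformation that the drug binds. You'd need an MCC950 titration to know for your scaffold, so I wouldn't risk your one line on it. ASC and caspase-1 act downstream of the drug.

1. Use immortalised bone marrow macrophages, since RAW264.7 cells lack ASC, with a tight Tet-On promoter and a red marker.
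2. Express pro-IL-1β constitutively, because LPS priming fades and can stimulate fibroblasts.
3. Screen clones in tetracycline-free serum for 48 quiet hours, then titrate dox from 10 to 1,000 ng/mL and confirm mature IL-1β by blot.
4. Test shutdown with 1 to 10 µM MCC950, as mutants can need more. Released IL-1β will persist unless you change the medium.
5. Include fibroblast-only controls with both drugs.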